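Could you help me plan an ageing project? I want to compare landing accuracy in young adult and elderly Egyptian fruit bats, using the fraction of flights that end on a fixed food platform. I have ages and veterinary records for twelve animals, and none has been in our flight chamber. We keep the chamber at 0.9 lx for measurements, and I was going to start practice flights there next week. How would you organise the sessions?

Turn the chamber up to about 28 lx first. These bats may never get started if they must learn the platform's location in near darkness, though they can reach a familiar one there. Both age groups could fail, hiding any difference in accuracy.

Train each bat in the light, from varied release points, to 80% success on two consecutive days. Then drop to 0.9 lx, leave the platform exactly where it was, and retrain to that standard before measuring. Evidence is limited, so track progress individually and report any bats that fail either stage.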